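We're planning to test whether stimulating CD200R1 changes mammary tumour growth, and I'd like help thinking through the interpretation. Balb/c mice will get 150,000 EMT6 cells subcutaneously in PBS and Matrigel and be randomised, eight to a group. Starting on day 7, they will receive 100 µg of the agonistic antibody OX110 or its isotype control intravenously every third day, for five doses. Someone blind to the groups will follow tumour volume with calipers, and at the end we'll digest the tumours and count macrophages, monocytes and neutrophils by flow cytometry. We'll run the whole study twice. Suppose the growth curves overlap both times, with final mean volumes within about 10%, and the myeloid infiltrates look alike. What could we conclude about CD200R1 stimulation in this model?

I'll begin with what differs between the arms besides CD200R1 stimulation. The isotype matches injections, foreign protein and general Fc exposure, but it doesn't match anything else OX110 binds. If OX110 also engages the activating relative CD200RLc, that signal would occur only in treated mice and could oppose the inhibitory one.

How much would it take? To hide a substantial effect, the activating signal would have to nearly equal it throughout the growth curve and across macrophage, monocyte and neutrophil counts. The receptors differ in distribution and signalling, and CD200R1 is broadly expressed on myeloid cells, so such a neat balance seems much less likely than there being little effect. I would mention cross-reactivity without making it the explanation.

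I also wonder whether the control is really unstimulated. Endogenous CD200 can engage the receptor in both arms, perhaps leaving little room for an agonist. That wouldn't invalidate the comparison, but it means I am testing added stimulation. Whether the receptor is needed at all is a question for blockade or knockout.

I would conclude that adding CD200R1 stimulation with this OX110 regimen, from day 7, does not appreciably change subcutaneous EMT6 growth or the measured myeloid infiltrate. Two concordant studies make that a credible negative result. With sixteen mice per arm overall, I'd roughly expect effects of 20–25% or less to remain possible, so I would report the confidence interval. Showing receptor occupancy or signalling would strengthen the mechanistic claim, while tumour initiation, metastasis and myeloid function would remain untested.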